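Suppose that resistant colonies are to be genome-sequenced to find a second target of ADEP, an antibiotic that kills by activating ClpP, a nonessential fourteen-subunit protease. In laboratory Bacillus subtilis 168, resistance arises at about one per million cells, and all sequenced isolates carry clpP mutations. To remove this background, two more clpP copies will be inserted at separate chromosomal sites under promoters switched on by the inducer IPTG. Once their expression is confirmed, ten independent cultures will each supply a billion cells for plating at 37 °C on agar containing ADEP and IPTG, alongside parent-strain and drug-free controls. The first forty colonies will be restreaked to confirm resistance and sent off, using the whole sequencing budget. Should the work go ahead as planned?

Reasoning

Three copies of clpP look as though they should eliminate the background. If each is lost independently at about one in a million, losing all three is negligible among ten billion cells. But does resistance require three losses?

ClpP subunits from all three genes will mix as the protease assembles. A deletion contributes nothing and is covered by the other copies, whereas a missense subunit that still assembles could disable the complex it joins. With equal expression and one mutant gene, the fraction of complexes containing fourteen normal subunits is two thirds to the fourteenth power, about 0.3 percent. Not every mixed complex will fail, but a strongly interfering subunit could give resistance in one step. Would such mutations be common enough? At the parental frequency, ten billion cells contain about ten thousand clpP mutants. If, for illustration, one percent were dominant, that gives a hundred colonies, or up to three hundred with three genes to hit. That could fill all forty places.

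Could the cells instead lose induction? A regulatory mutation might silence both added copies, but native clpP would still kill them, so a second event is needed. Recombination could also copy a defective allele between loci, but that likewise takes further steps. Both seem minor beside a single dominant change.

Would a real second target compete well with this background? A cell with that target altered still contains ClpP for ADEP to activate, so it should usually still die. The selection therefore favours changes affecting ClpP function or drug access, and confirming expression or restreaking would not distinguish these from the mutants being sought.

I would not commit the sequencing budget as planned. I think there is a substantial risk of rediscovering clpP through dominant mutations, although their frequency is uncertain. Do the selection, but first amplify and Sanger-sequence all three copies with their promoters in colonies drawn from all ten cultures, and send for genome sequencing only those in which every copy is intact.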